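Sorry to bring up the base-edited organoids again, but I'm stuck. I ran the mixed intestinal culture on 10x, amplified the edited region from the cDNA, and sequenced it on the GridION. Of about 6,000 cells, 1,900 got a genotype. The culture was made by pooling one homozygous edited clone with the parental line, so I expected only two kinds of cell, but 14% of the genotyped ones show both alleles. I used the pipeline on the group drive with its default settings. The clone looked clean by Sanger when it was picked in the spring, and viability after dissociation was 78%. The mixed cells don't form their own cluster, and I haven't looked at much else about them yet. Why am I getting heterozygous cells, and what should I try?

Your heterozygous cells are most likely artefacts of ambient RNA and permissive calling. At 78% viability, dying cells release both alleles, and the defaults may accept a single stray molecule. PCR chimeras and nanopore errors come next. Doublets contribute, but at 6,000 cells expect about 5%, of which at most half would mix genotypes.

First, plot edited against unedited UMI counts per cell, and check the reads supporting each minority UMI.

Lopsided cells with well-supported minority UMIs suggest ambient RNA, especially if empty droplets contain the transcript. Minority UMIs with only one or two reads suggest chimeras or sequencing errors. Balanced cells with high total RNA suggest doublets, which need not cluster separately and can be flagged with scDblFinder.

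Then rerun the calling, starting with at least three reads and 80% agreement per UMI, and at least two UMIs and 90% of one allele per cell. Leave the rest unassigned. You will genotype fewer cells, but probably won't need another experiment. If many still show both alleles, try keeping only barcode and UMI pairs assigned to that gene in your expression data. This can remove spurious molecules, though it loses real ones and won't remove ambient RNA.

If balanced cells with normal RNA content remain, deep sequence genomic amplicons from the current clone, since Sanger can miss a heterozygous subpopulation that later expands. Reclone if it is mixed.

If chimeras dominate, reamplify the cDNA with fewer cycles and longer extensions. For future runs, remove dead cells, wash twice and hashtag the lines before pooling, which also identifies cells lacking a genotype.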